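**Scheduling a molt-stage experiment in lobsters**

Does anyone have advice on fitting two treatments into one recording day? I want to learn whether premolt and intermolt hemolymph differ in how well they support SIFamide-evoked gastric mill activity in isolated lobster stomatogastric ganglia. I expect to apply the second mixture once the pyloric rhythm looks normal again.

First find out whether a ganglion can respond twice. In Jonah crabs, G-SIFamide in hemolymph blunts subsequent gastric mill activation for hours while leaving pyloric responses intact, so your criterion could pass a desensitized preparation.

Lobsters may differ. Pilot your strongest mixture, wash, and repeat it. Unless the gastric response itself returns fully, randomize each ganglion to one molt stage's hemolymph and compare first exposures between animals. In crabs, prolonged inferior cardiac bursts mark this rhythm better than lateral gastric/dorsal gastric alternation, so record that neuron and check whether the marker transfers.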